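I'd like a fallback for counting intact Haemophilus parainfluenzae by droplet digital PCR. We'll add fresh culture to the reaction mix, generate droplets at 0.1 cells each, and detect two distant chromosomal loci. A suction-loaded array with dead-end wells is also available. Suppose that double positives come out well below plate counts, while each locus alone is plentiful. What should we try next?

The reflex is to lengthen the heating step, but cells failing to open wouldn't by itself explain so many single positives.

I'd look earlier, at the wait in reaction mix before any boundaries exist. A particle that disintegrates during such a wait is shared among many partitions and counted as scraps. Gonococci can lyse in PCR reagents in just this way. I can only suspect it of your organism, but it would make a healthy culture seem short of intact cells.

Hurrying would leave some exposure, so try the gonococcal remedy of confining cells before adding reagents. An ordinary droplet generator can't do that, so use the array. Partly fill its wells with cells in medium that you've checked for PCR compatibility, keeping 0.1 per well. Add concentrated mix to reach 1x, then oil without delay. Run a premixed sample on a matching array. If the reagents are responsible, loading cells first should give more doubles and fewer singles.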